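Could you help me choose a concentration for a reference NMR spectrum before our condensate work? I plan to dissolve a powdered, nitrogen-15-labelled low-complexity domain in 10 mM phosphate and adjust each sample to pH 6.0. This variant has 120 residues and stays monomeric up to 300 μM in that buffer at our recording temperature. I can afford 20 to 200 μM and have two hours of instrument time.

Acid carried over in the powder is the usual worry, but your final pH adjustment covers it.

I would think longer about loading heavily with a kind of protein that often sticks to itself, since such materials can give less signal as you add more. Greasy peptides in a nanopore sensor, for instance, give fewer usable readings at high loading, possibly because they stick. Likewise, a concentrated sticky domain can stall as tiny, nonfusing droplets and look clearer than a diluted sample.

That behaviour requires molecules to associate, however, and yours remain single beyond the highest concentration you can afford. Signal should therefore rise in proportion to protein. Make the sample at 200 μM and use your two hours to record it.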